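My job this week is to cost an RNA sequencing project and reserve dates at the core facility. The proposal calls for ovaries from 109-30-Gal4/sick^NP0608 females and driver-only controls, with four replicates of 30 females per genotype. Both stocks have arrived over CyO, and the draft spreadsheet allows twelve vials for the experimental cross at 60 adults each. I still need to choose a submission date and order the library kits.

Any date depends on those females existing. Since 109-30-Gal4 sits in *sickie* (*sick*) and does not complement the lethal sick^NP0608, I would be crossing two *sick* mutants. The spreadsheet assumes one third straight-winged adults, but I should expect practically none, even with extra vials.

I will hold the booking and kits, and propose adult *sick* RNAi using this driver and temperature-sensitive Gal80, with driver-matched controls. One small cross can check for rare survivors, which remain possible. I will set the sequencing date once a pilot shows the RNAi cross's yield.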